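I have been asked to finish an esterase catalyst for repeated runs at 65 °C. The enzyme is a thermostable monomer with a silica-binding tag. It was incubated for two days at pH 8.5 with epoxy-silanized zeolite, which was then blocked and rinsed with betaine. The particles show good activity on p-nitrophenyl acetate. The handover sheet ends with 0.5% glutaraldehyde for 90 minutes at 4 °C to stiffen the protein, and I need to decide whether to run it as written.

A silica-binding tag holds reversibly, so lasting attachment has to come from covalent bonds somewhere else. On bare zeolite, which offers glutaraldehyde no amines, those bonds must join neighbouring proteins into a network. A quick, chilled treatment at 0.5% can leave that network incomplete, and there I would reach for about 10%.

My support carries epoxy groups, though. Two days at alkaline pH gave them time to react with the protein, and the betaine rinse was there to remove anything held by the tag alone. The remaining esterase is already anchored, and as a monomer it has no loose subunits to shed. Retention therefore does not depend on the glutaraldehyde. A twentyfold increase would only risk damaging the enzyme and clumping the powder.

I will follow the sheet. For 1 mL, I will mix 20 µL of 25% stock with 980 µL of phosphate buffer, rotate the particles in it for 90 minutes at 4 °C, and wash them well. Then I will measure how much activity survived and begin the hot runs.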